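When you compare *C. elegans* strains in an inducible muscle Aβ paralysis assay, you might treat the co-injection marker as neutral, or expect Rollers to paralyze sooner because they already move abnormally. In practice, strains marked with *rol-6(su1006)* paralyze later than strains carrying the same Aβ construct with intestinal GFP, although the evidence is anecdotal. A Roller test strain scored against a GFP control can therefore look protected when it isn't.

One guess is that rolling changes muscle use or how paralysis is recognized. Alternatively, separately integrated arrays differ in copy number and insertion site, so particular Roller lines might induce Aβ more slowly. In that case, new Roller lines need not be slower, and matching markers would not be enough. Either way, a comparison across markers is unsafe.

The delay applies to integrated, temperature-inducible P*myo-3*::Aβ42 strains in *smg-1(cc546)*, shifted from 16°C to 25°C as third-stage larvae, with P*mtl-2*::GFP as the other marker. Whether it extends to other markers, constitutive or neuronal Aβ, other toxic proteins or thrashing assays isn't established, so don't assume that markers are neutral there.

These steps are a workable place to start.

1. Compare paralysis only between strains that share a marker, and build new lines with your reference strain's marker. Run the pair together and look for a difference that holds across repeat assays.
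2. Measure total Aβ by immunoblot 24 hours after upshift. Load 20 μg per lane, probe with 6E10, sum the whole lane and normalize to total protein. Similar signals argue against an expression difference at that time, though they don't exclude slower induction. Unequal signals mean that the comparison is still confounded.
3. Repeat the key comparison in an independent pair carrying the other marker, and look for an effect in the same direction.

If matched strains exist, or you are building lines anyway, matching costs little, so simply do it. If it means rebuilding strains or integrating a second pair, first score existing Roller and GFP strains with the same Aβ construct side by side, and blot them for Aβ. If there is no gap at similar Aβ levels, the marker probably matters little in those strains, and you can keep using them. If the gap tracks Aβ levels, choose lines matched for both expression and marker. If Rollers lag at equal expression, build the marker-matched control before claiming protection.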